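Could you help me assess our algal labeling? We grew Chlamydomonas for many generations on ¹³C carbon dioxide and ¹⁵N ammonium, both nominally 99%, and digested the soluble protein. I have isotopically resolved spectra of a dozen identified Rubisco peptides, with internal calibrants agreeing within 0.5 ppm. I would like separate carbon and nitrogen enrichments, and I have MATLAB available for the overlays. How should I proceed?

Generate your patterns with emass or js-emass, which calculate centroids directly. Simply changing the abundances in MATLAB's isotopicdist can put heavily labeled peptide peaks 5 ppm or more out of place, far beyond your calibration error. That figure is not well established, so check whichever program you use. Add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to one peptide's unlabeled monoisotopic mass, and confirm that a 100% simulation agrees well within 1 ppm.

Next, scan a grid of carbon and nitrogen enrichments, finishing in steps of 0.1 percentage point. Set each pattern's tallest peak to 100, pair peaks within 1 ppm, and count missing observed partners as zero. Choose the lowest RMSE = √mean[(simulated − observed)²].

Resist widening the tolerance. The two isotope shifts differ by only 6.3 mDa, so at 2–5 ppm many wrong combinations fit well.

Rely on your largest intense peptides, and look for a compact well below about 10, away from the grid boundary. If the envelopes are broader than any simulation, your algae may be unevenly labeled, and you should quote a range.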